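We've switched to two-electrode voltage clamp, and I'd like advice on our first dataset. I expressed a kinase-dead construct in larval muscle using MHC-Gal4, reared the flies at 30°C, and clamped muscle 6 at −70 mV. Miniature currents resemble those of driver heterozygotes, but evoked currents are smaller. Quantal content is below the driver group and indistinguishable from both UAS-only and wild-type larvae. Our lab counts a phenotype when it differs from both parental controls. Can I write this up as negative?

Not yet, because this is how lost compensation can look. Warm-reared larvae carrying only a muscle driver can have quanta about a third smaller, offset by roughly half again as much release. Remove that extra release and quantal content lands on the driverless value. Clamping does not undo changes that arose during rearing.

1. Divide mean evoked current by mean miniature current for each junction.
2. Compare driver heterozygotes with wild type. The expected offset rests on limited voltage recordings, so establish its size in currents.
3. Make the driver group the reference for your construct, and drop the two-parent rule. Compare UAS-only with wild type to detect leak or insertion effects.
4. Express miniature amplitude and quantal content as fractions of the driver values, m and q. Intact compensation gives q ≈ 1/m. Your m near 1 with q below 1 suggests either lost compensation or lower baseline release.
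5. Rear all genotypes together at 25°C, confirm expression, and record again, since heat can make compensation fail.

Before calling the defect homeostatic, show that a comparable receptor impairment is compensated under your conditions.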